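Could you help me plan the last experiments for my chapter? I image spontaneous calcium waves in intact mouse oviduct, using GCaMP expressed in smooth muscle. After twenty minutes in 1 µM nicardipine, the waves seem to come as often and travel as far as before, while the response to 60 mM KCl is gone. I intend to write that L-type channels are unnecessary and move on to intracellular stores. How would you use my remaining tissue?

Run concentration series of both nicardipine and isradipine, alongside the selective T-type blocker TTA-A2, before ruling anything out. Your waves could rely on Cav1.3, an L-type channel that is harder to inhibit with these drugs than Cav1.2. The KCl result shows that your nicardipine works, but depolarisation strengthens its action, so block during spontaneous activity is unproven.

Give each drug its own preparations and include a vehicle time control. Start with three mice per group and use the variance to size the follow-up. Climb from 1 nM to 10 µM by factors of ten, imaging for five minutes after each ten-minute incubation. Extract frequency and travel distance from space-time maps, and watch the wall, since contractions can outlast visible fluorescence.

If both dihydropyridines suppress waves at submicromolar doses, L-type dependence is supported. Should only isradipine work, call the waves isradipine-sensitive, since it might be blocking Cav1.3, T-type channels or both. TTA-A2 tells you whether T-type channels contribute. This concern rests on limited renal pelvis evidence, and your curves will show whether oviduct behaves similarly.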